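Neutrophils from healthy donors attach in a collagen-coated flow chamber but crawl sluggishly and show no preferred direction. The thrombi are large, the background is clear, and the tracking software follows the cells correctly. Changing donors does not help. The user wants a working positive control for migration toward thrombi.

Check what was passing through the chamber during acquisition. If it was buffer, or the flow had stopped, that is the likely cause. Upstream crawling depends on flowing blood and ongoing thrombus growth, however large the existing thrombi are.

Repeat with dye added to whole blood, loading enough for thirty minutes plus dead volume. Maintain 100 s⁻¹ throughout, calculating flow as shear rate × width × height²/6, and acquire from minute ten onward. Verify that the thrombi keep expanding and cells tend upstream. Save any washing until the movie ends.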